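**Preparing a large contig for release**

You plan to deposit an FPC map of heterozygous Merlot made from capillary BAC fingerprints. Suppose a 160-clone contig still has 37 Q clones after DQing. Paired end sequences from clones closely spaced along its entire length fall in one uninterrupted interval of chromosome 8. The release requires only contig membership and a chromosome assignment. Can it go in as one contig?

Keep it joined and assign it to chromosome 8.

A Q fraction of 23% might give you pause because, in heterozygous grapevine, contigs that combine different chromosomes can emerge from DQing with about a fifth or more Q clones. They form ahead of end-merging and generally survive a rebuild at 1e-60. That matters when a contig's only support is its fingerprints or a clean merge history.

Yours has independent anchors all the way along, and they occupy one continuous interval. No stretch is left over to belong to another chromosome. Whatever produced the Q clones, cutting would discard a supported connection. Local clone order could still be imperfect, but this release does not depend on it.

For the rest of the map, experience with Q fraction differs across labs. Before using it to order inspections, see whether your contigs at 20% or more are chimeric more often than low-Q ones of like size and anchor count. This contig need not wait for that comparison. Deposit it whole.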